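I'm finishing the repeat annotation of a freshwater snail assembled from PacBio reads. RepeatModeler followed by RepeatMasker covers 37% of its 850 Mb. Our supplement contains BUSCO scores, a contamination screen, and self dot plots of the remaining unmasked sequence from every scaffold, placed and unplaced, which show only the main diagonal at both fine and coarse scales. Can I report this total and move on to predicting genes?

Yes, report 37% and use the softmask you have. That workflow falls short when an assembly holds long satellite arrays that escape both library discovery and RepeatMasker's search for short tandem units. Such arrays would remain in the unmasked sequence and appear as dense blocks or parallel lines in self dot plots. Yours cover every scaffold and show neither, so a separate tandem search has little to recover.

State the software versions and library, describe any class percentages as estimates from that pipeline, and start gene prediction.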